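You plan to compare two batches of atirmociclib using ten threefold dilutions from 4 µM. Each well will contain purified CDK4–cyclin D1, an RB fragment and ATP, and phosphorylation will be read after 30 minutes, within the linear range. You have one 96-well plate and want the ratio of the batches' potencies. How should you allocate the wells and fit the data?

Model answer: The series runs thousands of times above the drug's inhibition constant for CDK4. At such doses an inhibitor may reach its target's relatives, and if they also feed the readout, the curve can change direction. In cells, a few micromolar atirmociclib can let proliferation proteins partly rebound, probably because other CDKs are inhibited and cells collect in G2/M.

That requires other kinases and a cell cycle, and these wells contain neither. Phosphorylation should simply fall to a floor.

Run every dose of both batches in quadruplicate, using 80 wells, and divide the remaining 16 between vehicle and no-enzyme controls. Fit ordinary four-parameter logistic curves to all the doses, with shared upper and lower plateaus, and report the IC50 ratio with its confidence interval.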